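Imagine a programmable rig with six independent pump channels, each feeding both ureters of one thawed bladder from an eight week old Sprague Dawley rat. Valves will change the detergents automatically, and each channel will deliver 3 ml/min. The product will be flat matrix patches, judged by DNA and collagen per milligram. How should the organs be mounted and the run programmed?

Each reading records what remains after detergent has entered the wall, released material and carried it away. The pump fixes the inflow, but the organ's volume obeys another relation:

Rate of volume change = inflow − outflow.

An intact bladder swells until outflow catches up. One with its apex removed drains without filling. Identical pump settings thus give different treatments, and automation does nothing to change that.

Although swelling looks like good exposure, it leaves two- to threefold the DNA per wet weight, with markedly less collagen and glycosaminoglycan. Pressure and stagnant detergent could be responsible, or the cut edge could offer a direct route into the wall. Both ideas are conjecture, but only a cut satisfies both, so a urethral drain cannot be assumed equivalent.

Program 6 hours of 1% Triton X-100, 1 hour of deionized water and 2 hours of 1% SDS at 3 ml/min per channel, followed by extensive washing. Use the first run to compare filled and open organs by DAPI, wall thickness, and DNA and collagen per dry weight. With the advantage confirmed, mount every bladder with its apex removed.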